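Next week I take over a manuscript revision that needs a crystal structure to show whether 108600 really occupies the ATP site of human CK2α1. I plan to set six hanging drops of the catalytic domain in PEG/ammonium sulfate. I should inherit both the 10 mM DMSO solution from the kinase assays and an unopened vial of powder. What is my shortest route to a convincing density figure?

Borrowing the assay tube looks quickest, but it would waste the tray. In these CK2α1 drops, 108600 delivered in DMSO produces copious precipitate and nothing to mount, even though the stock itself is fully dissolved.

So I need the powder. I'll make a fresh 10 mM solution in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, which gives thin, well-diffracting plates of the complex.

My six wells will hold 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5. Above each I'll hang 1 µl of protein at 10 mg/ml mixed with 1 µl of well solution, plus 0.2 µl of the fresh stock. They'll sit at 20 °C, and an omit map will provide the figure.

In the methods section I'll give the full solvent composition without claiming a reason for its success, as both the identity of the precipitate and the role of Cremophor are undetermined. The assay tube stays in the freezer, and I'll weigh out powder on Monday.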